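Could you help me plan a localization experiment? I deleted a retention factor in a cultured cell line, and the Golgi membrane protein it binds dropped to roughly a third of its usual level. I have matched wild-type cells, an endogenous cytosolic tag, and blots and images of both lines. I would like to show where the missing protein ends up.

Isolate lysosomes from both lines without bafilomycin A1, comparing untreated cells with cells given E64d, leupeptin and pepstatin A for 24 hours. Prolonged bafilomycin can preserve your protein in the Golgi, apparently by preventing departure, which hides its usual destination. Blot the fractions for intact protein and small tagged fragments that staining can miss, normalizing to a lysosomal membrane marker. Enrichment with fragments in the mutant supports delivery. The inhibitor set matters because digestion may otherwise leave too little to detect. If neither set shows anything, delivery is still possible.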